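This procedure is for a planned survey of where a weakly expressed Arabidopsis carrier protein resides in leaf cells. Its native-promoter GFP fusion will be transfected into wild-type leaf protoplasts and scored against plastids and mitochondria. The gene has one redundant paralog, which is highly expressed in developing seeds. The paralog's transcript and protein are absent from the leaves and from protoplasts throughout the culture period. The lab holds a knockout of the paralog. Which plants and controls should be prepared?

Prepare wild-type plants. A paralog knockout earns its place when a more highly expressed, redundant paralog is present in the cells being imaged. That is the case for BOLA1-GFP, which at native expression labels mitochondria in leaf protoplasts lacking BOLA4 but not in wild type. Here the paralog is absent from the material, so deleting its gene removes nothing that could hide a signal.

1. Isolate protoplasts from healthy wild-type leaves. Damaged cells often autofluoresce and make faint signals hard to judge.

2. Transfect the native-promoter fusion, which keeps expression as close to the gene's own as this assay allows. Set aside a mock-transfected sample for background.

3. Transfect a separate sample with a known organelle-targeted GFP. This confirms that transfection and detection work on the day.

4. Wait 24 hours for the fusion to accumulate. Stain with 200 nM MitoTracker Orange for 3 minutes, then wash twice to remove free dye. Treat the mock sample identically.

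5. Set the GFP threshold from the dye-only mock cells, so that dye and chlorophyll fluorescence are not mistaken for the fusion. Keep those settings for the test cells.

6. Take one exposure suited to the brightest compartment and another suited to faint structures, with dye-only controls for each. A single exposure seldom serves both.

7. Judge overlap with chlorophyll and the mitochondrial dye in single confocal sections. Projections can superimpose organelles that lie at different depths.

8. Record the fraction of positive cells for each organelle across independent transfections, since expression varies from cell to cell.

9. State the promoter, genotype and cell type with each location. Describe an unlabeled organelle as having no detectable signal, as you would for any dim fusion.

Leave the knockout seed in storage and carry out the survey in wild type.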